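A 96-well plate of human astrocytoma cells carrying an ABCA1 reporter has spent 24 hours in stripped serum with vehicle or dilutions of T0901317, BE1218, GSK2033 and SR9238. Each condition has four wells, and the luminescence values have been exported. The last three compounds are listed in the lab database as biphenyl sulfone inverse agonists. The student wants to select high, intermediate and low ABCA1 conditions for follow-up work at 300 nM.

Model a well's light as L = B + gA, where B is background, g is gain and A is promoter activity. Subtracting vehicle removes B. Dividing by the T0901317 maximum minus vehicle removes g. Thus

R = 100 × (L − vehicle)/(T0901317 maximum − vehicle)

has the same sign as the change in promoter activity, provided viability and the luciferase itself are unaffected.

That change depends on which coregulators the ligand-bound receptor engages. Close analogues can engage different ones, so neither scaffold nor database label supplies the sign. Expect BE1218 to be a partial inducer here, with GSK2033 and SR9238 below vehicle. The expectation is provisional, since evidence is sparse and earlier BE1218 reports conflict.

Calculate R at 300 nM. Assign values near 100 to high, smaller positive values to intermediate, and negative values to low, leaving differences within replicate error unranked. Confirm with endogenous ABCA1 transcripts and viability. SRC1 coactivator recruitment to LXRβ provides corroboration, but it cannot replace R, because complete recruitment can yield only partial induction.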